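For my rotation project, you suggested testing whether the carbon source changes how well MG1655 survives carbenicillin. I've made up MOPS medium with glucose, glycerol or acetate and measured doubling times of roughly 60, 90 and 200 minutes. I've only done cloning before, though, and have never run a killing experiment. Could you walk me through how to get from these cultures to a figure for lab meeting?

You'll be making a time-kill curve: add carbenicillin to growing cultures, then count the survivors, both as colonies and in liquid by most probable number (MPN). LB plates can miss damaged survivors from faster minimal medium cultures, exaggerating the protection from slow growth. How much is uncertain, so check each carbon source. Expect the fastest killing in glucose and the slowest in acetate. Practise once with glucose alone to get comfortable with the dilutions.

1. Measure the MIC in each medium by inoculating twofold drug dilutions with about 5 × 10^5 cells/mL and finding the lowest that stays clear. Acetate may need 48 hours. Use one killing concentration throughout, about ten times the highest MIC, probably 100 to 200 µg/mL.
2. Grow a starter in each medium, dilute at least 1:1000, and shake at 37 °C to an OD600 of about 0.2. This dilutes out dormant cells, which inflate survival. Stagger the starts, as acetate will need about a day.
3. Take a time-zero sample, then split each culture into two flasks of 10 mL. Add fresh carbenicillin to one and leave the other untreated.
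4. Remove 0.5 mL at 1, 2, 3, 5 and 8 hours, plus 24 if you can. Spin for three minutes at 5,000 g, wash once and resuspend in 0.5 mL of that culture's own drug-free medium.
5. Straight away, dilute 20 µL into 180 µL of that medium serially down to 10^-10 in three rows of a 96-well plate, changing tips each step. Spot 10 µL of each down to 10^-6 from one row, plus the undiluted sample, onto LB agar without antibiotic. Dry the plates well beforehand so the spots don't merge.
6. Incubate the agar overnight, at 30 °C to keep colonies small, and count spots with about 5 to 50. Multiply by 100 and the dilution factor, so 20 colonies at 10^-4 means 2 × 10^7 CFU/mL. Record empty undiluted spots as below 100 CFU/mL.
7. Keep the 96-well plates humidified at 37 °C until no new wells turn cloudy, about two days, or five for acetate. Enter the positive wells per dilution into an MPN calculator. Three rows give roughly fivefold uncertainty either way, so add rows for smaller differences.
8. Repeat on three days, starting from separate colonies. If MPN consistently exceeds colony counts after treatment in any medium, use MPN for all three. Otherwise plates are fine.

For the figure, plot the fraction surviving relative to time zero, counted the same way, on a log axis against hours, with one colour per carbon source, individual replicates and the detection limit. Add a second panel with time divided by doubling time. If the curves collapse together, growth rate largely explains the differences, and if they stay apart, the carbon source may be doing something more.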